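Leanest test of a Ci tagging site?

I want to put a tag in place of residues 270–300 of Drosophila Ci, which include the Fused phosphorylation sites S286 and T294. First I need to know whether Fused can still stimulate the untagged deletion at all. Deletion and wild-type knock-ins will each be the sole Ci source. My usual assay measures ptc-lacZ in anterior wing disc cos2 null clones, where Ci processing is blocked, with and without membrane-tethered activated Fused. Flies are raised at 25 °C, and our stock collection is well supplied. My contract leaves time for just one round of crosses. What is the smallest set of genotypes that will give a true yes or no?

The usual design needs four genotypes, and its weak point is the meaning of equal ptc-lacZ with and without activated Fused. That could indicate an unresponsive protein, a dead protein, or one already driving the reporter as hard as it can go.

A dead protein would reveal itself by failing to support ptc-lacZ at the compartment border. Loss of S286 and T294 need not abolish the response either, since Fused has other sites on Ci. Saturation is harder to dismiss. Phosphorylation relieves inhibition of Ci, and deleting a phosphorylated segment beside the Su(fu)-binding region could relieve it too. With processing also blocked in cos2 clones, the deletion might reach the reporter's ceiling unaided. Wild-type controls would expose that ambiguity without resolving it, and there is no second round.

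Leaving Cos2 intact keeps processing active and should hold the baseline down, even for a partly derepressed protein. Activated Fused can induce ptc-lacZ in that setting. Making the clones smo mutant excludes both Hedgehog input and feedback through Smoothened. Fused might also stabilise some full-length Ci, so induction would show responsiveness without establishing its mechanism, which is all the question requires.

Separate genotypes lacking activated Fused then become unnecessary. Far from the border, neighbouring anterior cells carry the same Ci and receive essentially no Hedgehog, so they supply the unstimulated baseline within each disc.

Use two genotypes, wild-type and deletion Ci, each with ptc-lacZ and marked smo clones expressing membrane-tethered activated Fused, leaving cos2 intact. Compare anterior clones far from the border with their neighbours. Induction means yes; no induction from a low baseline, with wild type responding, means no. Saturation in cos2 clones is an unproven risk, but I am fairly confident this design avoids it.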